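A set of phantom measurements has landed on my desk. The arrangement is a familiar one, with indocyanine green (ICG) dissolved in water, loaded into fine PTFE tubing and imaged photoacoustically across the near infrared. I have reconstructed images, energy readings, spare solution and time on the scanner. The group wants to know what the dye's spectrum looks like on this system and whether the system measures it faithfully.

I should examine the tube in cross-section and run sulfate standards beside it before believing any curve. A lone dye tube cannot answer both questions, because the container can change the dye. ICG leaves water for the PTFE surface and is thought to aggregate there. Wall area per volume is 4/diameter, so fine tubing gives it plenty of opportunity. I might see a peak near 800 nm instead of 780, with the shorter band rising toward the main one, and my energy readings would fix neither.

First, I'll prepare copper sulfate and nickel sulfate at the same peak absorbance as the ICG. My starting point is that about 100 mM copper sulfate has an optical density of 1 per centimeter at 810 nm. All three go through the spectrophotometer.

Second, I'll load four identical tubes, the fourth with water, and image them at once under even lighting.

Third comes the look that I mustn't skip. Filled sulfate circles next to a hollow ICG circle indicate dye on the wall. Three hollow circles send me to the reconstruction and detector bandwidth.

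Fourth, I'll outline each tube with its wall and subtract background from the mean to get S(λ). Sampling only the middle is no escape, since it omits bound dye while still catching blur from the edge.

Fifth, I'll use copper's cuvette absorbance to form P(λ) = S(λ) × A_copper(λ) / S_copper(λ). That forces copper to fit, leaving nickel as my real test. If nickel fits and ICG doesn't, the wavelength axis stays put.

A ring plus a shift disqualifies the curve for free or circulating dye. I'd flush and rescan for residue, then try a different tube material, requiring a filled image and a match to the same solution in a cuvette. Aggregation is only an inference, and the 20 nm estimate has narrow support, so I won't simply slide the spectrum back.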